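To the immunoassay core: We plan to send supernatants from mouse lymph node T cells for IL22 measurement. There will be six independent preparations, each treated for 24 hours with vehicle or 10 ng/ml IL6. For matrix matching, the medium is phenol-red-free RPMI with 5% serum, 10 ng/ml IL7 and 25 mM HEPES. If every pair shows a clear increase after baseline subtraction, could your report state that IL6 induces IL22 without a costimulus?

Thank you for including the recipe, because it affects the wording. Every sample would contain a second active cytokine, so none would test the absence of a costimulus. Where two agents produce more together than the sum of their separate effects, subtracting one leaves that surplus attached to the other. Replication just reproduces the surplus.

Your six pairs could thus agree beautifully while overstating what IL6 achieves without IL7. From those samples, we could report only an increase in IL7-containing medium.

IL7 can itself be a costimulus for IL6-induced IL22, even when IL7-only wells read near zero. This is documented in just one mouse T cell line, so we suggest testing it directly in your primary cells. Wash each preparation thoroughly, dilute your stimuli in IL7-free medium, and send us 0, 1, 10 and 50 ng/ml IL6 samples from cultures with and without 10 ng/ml IL7. Please include a positive control for each set and a viable count for every well at harvest, so that we can distinguish reduced secretion from fewer surviving cells.

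We will return the IL6 increment in each background and the difference between them, both raw and per viable cell. Use the IL7-free increment for your claim, and note that the cells had been exposed to IL7 before washing.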